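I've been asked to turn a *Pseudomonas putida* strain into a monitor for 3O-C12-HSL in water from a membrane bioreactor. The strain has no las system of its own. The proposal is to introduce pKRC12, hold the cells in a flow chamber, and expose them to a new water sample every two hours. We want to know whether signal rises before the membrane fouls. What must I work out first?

Everything here rests on the plasmid's Plac-lasR cassette. In *P. aeruginosa* PUPa3, it provides no detectable LasR function, and the reporter's GFP(ASV) takes hours to dim. Reports from different labs don't all agree, and I can't assume either behavior carries over to *P. putida*. They do tell me where to start checking, since a dark chamber could mean a missing receptor and a bright one could reflect an earlier sample.

I'll give my strain pure signal or solvent and log fluorescence and OD for at least six hours. PUPa3 ΔlasI carrying the reporter, with its chromosomal lasR, will be the positive control. If only that control lights up, I'll sequence the cassette and then try a promoter known to work in my strain.

Once I have a response, I'll cover 1 nM to at least 10 µM in log steps and confirm saturation. Then I'll rinse out low and high doses and clock the recovery.

For now, I'll assay water samples with fresh ΔlasI cells. The flow monitor gets its sampling interval from the measured recovery.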